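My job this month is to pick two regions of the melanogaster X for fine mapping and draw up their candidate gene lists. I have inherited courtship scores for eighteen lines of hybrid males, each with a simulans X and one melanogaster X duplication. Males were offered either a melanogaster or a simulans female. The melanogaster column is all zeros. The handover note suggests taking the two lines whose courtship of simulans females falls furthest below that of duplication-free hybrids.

Before listing genes, I need evidence that a region affects preference, and these scores cannot supply it. Rejection of melanogaster females probably rests on several cues, so even a relevant segment could leave a zero. The suggested ranking might just pick the most sluggish flies, since carriers can court less than half as often as duplication-free males.

I will therefore rescreen, giving half of each line's males F1 hybrid females and half simulans females. F1 females carry the melanogaster pheromone but are rejected less firmly. First I should confirm that simulans-X hybrids court them sometimes, and that hybrids with the whole melanogaster X prefer them.

With about 80 males per target per line, I can detect large reversals. My score is the fraction courting F1 females minus the fraction courting simulans females within each line, tested by Fisher's exact test with Holm correction. Positive lines that stand apart from the others earn a gene list, once confirmed with pheromone-perfumed versus solvent-treated simulans females. That check matters because this design has little track record. The remaining regions stay open, since duplications miss recessive alleles.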